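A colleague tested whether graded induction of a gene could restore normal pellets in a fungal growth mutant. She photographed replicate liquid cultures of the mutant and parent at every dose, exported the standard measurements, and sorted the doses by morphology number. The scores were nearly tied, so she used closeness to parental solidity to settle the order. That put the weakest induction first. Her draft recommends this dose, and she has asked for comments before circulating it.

Near ties like these can be produced by partial recovery. A pellet covered in stunted hyphae has a fairly even boundary. Once normal hyphae emerge from parts of its surface, solidity declines, even though the pellet may be growing bigger and less elongated. Because morphology number behaves like (solidity/aspect ratio)^1.5, a fall of a tenth in both leaves it unchanged. Breaking the tie on solidity may therefore have selected the least rescued culture.

The recommendation should wait for a reanalysis. She should graph every measurement against dose, then rank on how far diameter, aspect ratio and pelleted percentage (100 × pellet area / total fungal area) each lie from the parent at that dose. Intervals should come from replicate flasks, and conflicts should be reported. Merging solidity into an overall distance would bring the bias back.

She should also view the low-solidity pellets under a microscope. Patchy regrowth is only sparsely documented, and damage or poor segmentation can lower solidity too. Solidity belongs in the ranking only if those views show it following recovery.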